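Seeing a protein pile up in the Golgi under bafilomycin, a hasty reader decides that it never goes to lysosomes. Yet the drug, given to stop lysosomal digestion, also disables acidification of the Golgi. Long treatment probably holds up a protein that would otherwise have made the journey.

Neuroscientists can likewise misjudge a calcium source. Blocking N-type channels removes one route into a dendrite, but also deprives nearby potassium channels of their trigger. The voltage spike broadens, and calcium entry increases overall.

Each drug changes the conditions under which its target was meant to be assessed. We ask users to consider this when they bring us jobs like the following.

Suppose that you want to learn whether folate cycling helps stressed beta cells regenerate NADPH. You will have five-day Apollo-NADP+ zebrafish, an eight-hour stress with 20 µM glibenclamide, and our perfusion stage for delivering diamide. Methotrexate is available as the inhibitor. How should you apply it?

It is tempting to add both drugs at once. But just as bafilomycin may stop cargo from arriving, prolonged methotrexate may stop NADP+ from arriving, by inhibiting NAD kinase. The pool would then never expand under stress, and there would be no surplus for a folate block to leave oxidised. That mechanism is inferred, but co-treatment does erase the effect, and you would overlook the pathway.

Give glibenclamide for the full eight hours, and add 50 µM methotrexate or vehicle at hour seven. Record five minutes of baseline, five in 10 mM diamide and ten of washout. Expect a plateau below baseline with a half-time similar to vehicle, and let the fitted plateau vary freely, because forcing it back to baseline makes incomplete recovery look slow.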